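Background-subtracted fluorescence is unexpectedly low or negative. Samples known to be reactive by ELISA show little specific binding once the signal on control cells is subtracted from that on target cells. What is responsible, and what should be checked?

The likeliest cause is high binding to the control cells, so that subtraction removes real signal. Look at the raw values for each line separately, alongside unstained cells, secondary alone, a negative sample and a known positive antibody.

If the control cells are bright only with sample, they may express the antigen themselves, or the samples may contain antibodies against other cell components. Stain them with a validated antibody, and switch to a knockout or negative line if they are positive. Otherwise, preadsorb samples on control cells for 30 to 60 minutes on ice and run a dilution series, starting around 1:50 for serum. If they are brighter even unstained or with secondary alone, suspect mismatched autofluorescence, Fc receptors or dead cells. Use a matched parental or mock-transfected control, gate on live singlets, and add an Fc block that your secondary will not detect.

If both lines are dim, including with the positive antibody, the targets probably have too little surface antigen. Check expression, thaw an earlier passage or gate on transfected cells, and harvest with EDTA in case trypsin is removing the epitope. Confirm too that the secondary recognises the samples' species and isotype.

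If the positive antibody works and background is low, the discrepancy may be real. ELISA can detect antibodies against denatured protein, tags or regions hidden on intact cells. Testing an unrelated protein with the same tag by ELISA, and staining permeabilised cells, will help distinguish these.

For the next run, label one line with a tracking dye and stain both in the same well, which removes differences in handling. Compare medians at identical settings, report the ratio alongside the difference, and set your cutoff from negative samples. Keep small negative values, since they are expected when specific binding is absent.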